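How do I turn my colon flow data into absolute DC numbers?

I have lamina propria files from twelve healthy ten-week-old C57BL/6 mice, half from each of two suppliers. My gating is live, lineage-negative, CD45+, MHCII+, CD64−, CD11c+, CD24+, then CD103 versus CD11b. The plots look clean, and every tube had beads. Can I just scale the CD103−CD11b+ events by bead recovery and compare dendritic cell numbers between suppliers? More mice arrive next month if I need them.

Events land in that gate because they display MHCII, CD11c, CD24 and CD11b without CD64 or CD103, and in the colon an unusual macrophage population does exactly that. It also lacks F4/80, CD88 and CX3CR1, so your plots can look clean while the count is too high. These macrophages are CD14+, but so is a Th17-inducing DC subset, which you would lose by dumping CD14. Expect the two together to account for around 30% of the gate. CD26 tells them apart.

Bead scaling of your present files gives "CD64−CD103−CD11b+ mononuclear phagocytes." Use that name and say that it probably overstates recovered DCs. Then do the following with next month's mice.

1. Cut matching colon segments, because the CD14+ subsets are unevenly distributed.
2. Stain for both CD14 and CD26, and keep CD14 out of the dump. Add Ly6C and, ideally, CD88.
3. Starting with live, lineage-negative CD45+MHCII+ events, drop anything positive for Ly6C, CD64 or CD88.
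4. Draw your CD11c+CD24+ gate, followed by CD103−CD11b+.
5. Open a CD14 versus CD26 plot. Position the lines with staining controls, checking that CD103+ DCs sit in CD14−CD26+ and conventional macrophages sit in CD14+CD26−.
6. Score CD14−CD26+ as conventional DCs, CD14+CD26+ as colon-specific DCs and CD14+CD26− as atypical macrophages.
7. Multiply the bead-corrected parent count by the summed fractions of the two DC gates.

Do that last calculation mouse by mouse. Knocking off 30% would remove real DCs and assume that both suppliers' animals have the same mixture.

The evidence is limited to steady-state mice in one lab, so a check is worthwhile. Sorted macrophages should readily engulf zymosan or apoptotic cells. The DCs should do so weakly, and should induce IL-17 in naive OT-II cells given peptide and TGFβ. IRF4 or CCR2 knockouts will not settle it, since both CD14+ subsets need both genes.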